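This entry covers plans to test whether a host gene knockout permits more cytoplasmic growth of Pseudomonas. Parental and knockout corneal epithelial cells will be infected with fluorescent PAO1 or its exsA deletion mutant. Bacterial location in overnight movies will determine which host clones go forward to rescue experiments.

1. Label PAO1 with a type III secretion (T3SS) promoter-GFP reporter. Arabinose-induced pBAD-GFP lowers secretion in broth and yields less visible cytoplasmic spread. Weakened secretion during infection is the leading explanation, though the reporter's omission of T3SS-off bacteria may contribute.
2. Label the exsA mutant separately, for example with induced pBAD-GFP, because it cannot activate the reporter.
3. Do not validate labels by host death, which is similar for wild type with either.
4. Keep each strain's label constant across host lines so they remain comparable, and select clones with PAO1 conclusions limited to T3SS-expressing bacteria.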